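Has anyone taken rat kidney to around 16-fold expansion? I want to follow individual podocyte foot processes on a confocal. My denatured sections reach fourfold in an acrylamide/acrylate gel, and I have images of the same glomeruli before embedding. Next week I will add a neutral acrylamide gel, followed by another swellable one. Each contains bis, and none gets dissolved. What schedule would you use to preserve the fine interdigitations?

Add a radical treatment before each of your two remaining castings. A set bis gel still carries unreacted vinyl groups, so polymer formed directly inside it can become covalently attached to it. That should make it harder for the networks to swell evenly, which matters for closely packed foot processes. Water alone cannot remove these tethered groups.

Gently agitate the expanded sections for 2.5 hours at 37 °C in pure water containing 0.2% ammonium persulfate and 0.2% TEMED, with no monomer. Clear the initiator with water for 30 minutes at 37 °C and another 30 at room temperature, or your next solution may gel prematurely. Stain if needed, swell in water again and cast the neutral gel.

Now repeat the treatment and washes, since that gel has leftover vinyl groups too. Confirm that your fluorescence remains, then cast and expand the final gel.

Some protocols reach your target without this step, and its separate benefit is uncertain. Run neighboring sections without it and compare expansion, registration error and foot process continuity.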